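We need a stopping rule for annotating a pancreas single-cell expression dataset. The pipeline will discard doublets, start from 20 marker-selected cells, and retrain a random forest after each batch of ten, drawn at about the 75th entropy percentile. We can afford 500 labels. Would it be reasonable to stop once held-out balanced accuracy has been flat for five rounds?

A plateau only tells you that the examples being supplied have stopped helping. When they always come from one intermediate level of difficulty, learning may stall with plenty left to learn, probably because the hardest cases are never offered and the rest are covered narrowly.

Your batches bypass the most uncertain quarter of cells each round. On cleaned data, that choice performs worse than random labeling, so it is no safe middle course. You could stop at a mediocre classifier and mistake it for the best your data allow.

Change the batches before trusting any plateau. Keep discarding doublets up front, then label the ten cells with the highest entropy each round, turning away individual cells if they look like artifacts. Apply your five-round rule to that curve, and confirm that every expected type has been labeled before you stop.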